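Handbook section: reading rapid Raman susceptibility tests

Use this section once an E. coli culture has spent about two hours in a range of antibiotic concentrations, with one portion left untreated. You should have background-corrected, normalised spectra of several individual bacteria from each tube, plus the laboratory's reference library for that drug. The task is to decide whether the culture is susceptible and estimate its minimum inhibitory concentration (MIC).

1. Keep every treated cell separate, subtracting from each the mean control spectrum for its strain and day. Around the MIC, nucleic-acid and protein bands can move one way in some cells, oppositely in others, and not at all in the rest. Pooling erases much of this response and favours false resistance.

2. Process the library likewise, including its controls, and inspect principal component histograms. Leave both tails in, because each may contain responders.

3. For each drug, train a radial-kernel support vector machine on susceptible cells, labelling untreated ones "no effect" and those at inhibitory doses "effect". A flat boundary cannot cut both tails away from the middle.

4. Classify new cells and follow the majority, since even inhibited cultures contain normal-looking cells.

5. Report susceptible when "effect" wins at the susceptible breakpoint, or resistant when it loses at the resistant breakpoint. The dose where the verdict changes approximates the MIC.

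6. Check against broth dilution and averaging on withheld days and strains, because support for this procedure is still narrow.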